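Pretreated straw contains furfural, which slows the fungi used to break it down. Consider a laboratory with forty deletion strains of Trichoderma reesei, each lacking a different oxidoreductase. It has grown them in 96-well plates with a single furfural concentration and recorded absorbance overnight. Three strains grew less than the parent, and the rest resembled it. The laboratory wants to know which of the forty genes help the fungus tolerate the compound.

Test all forty strains on agar as well as in liquid, including a strong dose, before eliminating any. A mutant can have a normal absorbance curve and still extend its hyphae poorly on agar containing the inhibitor. One plausible explanation is that early absorbance mainly reports germination and initial biomass. The evidence is limited and comes from Neurospora, so running both formats is also how to learn whether they disagree in Trichoderma.

Begin by calibrating each format separately with the parent, trying 0, 15, 30 and 60 mM furfural. Retain a moderate and a strong concentration, since a defect may appear at only one. Hold the carbon source constant, because it affects tolerance.

Spot equal inocula on treated and untreated agar in three independent replicates, always alongside the parent. Measure colony radii over several days. A strong dose can stall even normal spores for a day or two, so wait for recovery, record the delay, and fit the extension rate only after growth starts. Then calculate:

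S = (mutant treated rate / mutant untreated rate) / (parent treated rate / parent untreated rate).

An S below one indicates sensitivity beyond any general slowness.

Meanwhile, read liquid cultures every 15 minutes for about 20 hours, subtracting matched blanks and starting absorbance. Lag delay is the treated minus the untreated time to detectable growth. Inhibition is 1 − treated/untreated endpoint absorbance. Report them separately, because a mutation can alter just one and area under the curve mixes them.

Base cutoffs on the variation among parental replicates. Retain any strain that is reproducibly sensitive by any measure in either format, and eliminate only those that pass both.

Finally, complement each hit in the format that exposed it, and count germinated conidia at four and six hours, adjusting the times if the parent germinates later. Recheck hits on the intended substrate, and test whether constitutive expression improves tolerance.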